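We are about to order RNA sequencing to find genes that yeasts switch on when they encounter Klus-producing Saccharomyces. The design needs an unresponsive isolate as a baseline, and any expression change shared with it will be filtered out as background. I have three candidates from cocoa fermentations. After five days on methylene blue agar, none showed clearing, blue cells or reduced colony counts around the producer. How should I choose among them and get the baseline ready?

Hold the order until you have seen these candidates under a microscope after longer exposure. Your tests agree that they were neither killed nor inhibited. A yeast with exactly that record can go on to form a white, raised halo with many elongated cells. If it became your baseline, your filter could remove the very genes you want.

Qualify each candidate as follows.

1. Cure the producer using about 5 µM cycloheximide in rich medium. Check that both the satellite double-stranded RNA and activity against a sensitive lawn are gone.
2. Place cured and original producers on about ten independently prepared lawns per candidate.
3. Take your usual day-five scores, then continue, noting any pale or thickened ring at each visit. The waiting time is uncertain, so run a pair known to form halos. If you have none, try alternate days for two weeks, treating that as a guess.
4. Pick lawn adjoining each spot, including any ring, and remote lawn into buffered saline. Decide beforehand what counts as elongated, then obtain the elongated-to-normal ratio in a counting chamber. Do this even on featureless plates.
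5. Bring each suspension to 1,000 cells/mL and spread 100 µL. After three days, divide colonies from the ring or margin by colonies from remote lawn.
6. Compare shape and survival separately, using Welch's t-test where variances are unequal.

Choose a candidate with no inhibition, death or shape response at the late endpoint, provided the controls worked. One that elongates only beside the original producer belongs with your responders. Similar elongation beside both spots cannot be assigned to the toxin and may reflect nitrogen shortage.

Too few yeasts have been examined to predict which candidates will pass. Include the cured producer in the sequencing as well, remembering that it tests dependence on the satellite without showing that toxin alone is sufficient.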